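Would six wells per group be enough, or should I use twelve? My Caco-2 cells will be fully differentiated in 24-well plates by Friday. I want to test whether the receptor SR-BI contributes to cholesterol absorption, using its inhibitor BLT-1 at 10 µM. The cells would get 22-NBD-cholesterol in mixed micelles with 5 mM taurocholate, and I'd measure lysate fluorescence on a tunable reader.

Swap your tracer for 5 µM 21-methylpyrenyl-cholesterol, read at 330 nm excitation and 400 nm emission. With your cells and micelles, BLT-1 takes its uptake below half of control, whereas NBD uptake doesn't budge. Even twelve unchanged NBD wells couldn't exclude SR-BI.

If you keep NBD as a passive control, first test it with transporter knockdown and the absorption blocker ezetimibe. Experience differs among labs, and both high-dose ezetimibe in Caco-2 cells and SR-BI loss in mouse macrophages can reduce its uptake, possibly indirectly. Run the pyrene probe on Friday, then calculate replicates from its effect and scatter.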